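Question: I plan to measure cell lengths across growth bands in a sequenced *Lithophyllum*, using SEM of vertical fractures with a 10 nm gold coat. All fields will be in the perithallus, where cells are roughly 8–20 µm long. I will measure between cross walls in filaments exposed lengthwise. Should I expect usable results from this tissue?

Best answer: People often fret about the coating, but yours is about a thousandth of a cell's length.

Relying on a single tissue merits more thought, because a structure's local appearance can be mistaken for that of the whole plant. In *Lithophyllum* perithallus, primary crystallites can look like granules even when the hypothallus has neat rhomboids, perhaps owing to recrystallization. People assigning clades should therefore score the hypothallus, and check the contrast themselves, as labs report it inconsistently.

To mislead you, though, crystallite shape would have to enter your result. Your identification comes from DNA, and your measurement is the distance between cross walls. Whether particles a third of a micrometre wide have straight or ragged edges changes neither. You may well see grainy walls, and you can still expect usable cell lengths. Measure in the perithallus as planned.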